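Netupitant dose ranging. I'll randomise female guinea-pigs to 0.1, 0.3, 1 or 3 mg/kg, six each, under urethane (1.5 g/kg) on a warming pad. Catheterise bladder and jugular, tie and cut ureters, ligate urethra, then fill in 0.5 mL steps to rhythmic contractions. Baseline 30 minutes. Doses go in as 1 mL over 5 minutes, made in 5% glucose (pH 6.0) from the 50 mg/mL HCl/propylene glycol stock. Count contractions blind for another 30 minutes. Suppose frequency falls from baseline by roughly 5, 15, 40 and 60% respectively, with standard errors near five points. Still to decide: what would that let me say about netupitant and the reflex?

With no vehicle group, the first thing to consider is whether the preparation simply slows with time, anaesthesia or the infusion. All four groups share the same timing and injection volume, though, and the lowest dose falls by only about 5%. Drift is therefore probably small, and it can't explain a 55-point spread between randomised groups with standard errors near five. Interrupting the ureters also stops urine from progressively filling the bladder.

The solvent deserves a separate look, because diluting one stock makes propylene glycol and acid rise with dose. For a guinea-pig of roughly 350 g, the top dose is about 1 mg, or 21 μL of stock. That is at most about 2% propylene glycol in the injection, or roughly 60 mg/kg, with a trivial acid load for blood to buffer. Given over five minutes, it is very unlikely to suppress the reflex by anything like 60%. I would expect appreciable solvent effects to need several times more, at least.

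You could say that intravenous netupitant dose-dependently reduces the frequency of distension-evoked reflex bladder contractions in urethane-anaesthetised female guinea-pigs. The effect is clear at 1 and 3 mg/kg, and frequency is halved at roughly 2 mg/kg, although you haven't reached a plateau that would define a maximum or a true ED50. This fits NK1 blockade, but the counts alone don't establish the receptor or the site of action. Check amplitude on the same traces, since fewer contractions of unchanged size would favour an effect on the afferent or central triggering of the reflex over one on the muscle.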